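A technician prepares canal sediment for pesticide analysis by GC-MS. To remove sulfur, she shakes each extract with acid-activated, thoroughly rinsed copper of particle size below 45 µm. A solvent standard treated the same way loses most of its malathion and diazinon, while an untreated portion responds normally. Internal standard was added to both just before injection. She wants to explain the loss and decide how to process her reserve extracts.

Question 1: When is it misleading to expect heavy pesticide losses from copper?

It misleads when the warning about powder is applied to coarse, 10–40 mesh granules. Activated, well rinsed and used cold, these generally spare most malathion and diazinon in solvent.

Question 2: Does that exception cover her treatment?

It does not. Particles below 45 µm are fine powder, so the ordinary explanation, degradation by copper, fits.

Question 3: What should she do next?

She should clean the reserves with tetrabutylammonium sulfite, as EPA Method 3660B provides, and verify recovery with a spiked extract.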